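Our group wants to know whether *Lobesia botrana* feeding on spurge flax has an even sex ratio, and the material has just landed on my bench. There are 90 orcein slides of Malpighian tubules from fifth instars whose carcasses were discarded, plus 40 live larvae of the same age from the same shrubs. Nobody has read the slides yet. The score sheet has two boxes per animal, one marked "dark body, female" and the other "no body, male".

That second box is the trouble. Females of this species show their W body well as third instars, but in highly polyploid fifth-instar nuclei it is tiny or absent, and in adults it is fragmented. A flawless slide with nothing on it could be either sex, so the sheet could manufacture a male excess. Here is my order of work.

1. I'll add an "undetermined" box. This matters most, because a blank means male only if known females of this age reliably show a body.

2. I'll dissect the live larvae before they pupate and sex them by testes or ovaries. That gives me a direct ratio and controls of the right stage. Any that pupate first can be sexed as pupae.

3. I'll fix the control tubules briefly in Carnoy, stain them in 1.5% lactic acetic orcein, and have someone code the slides and mix them with the old ones.

4. I'll read many nuclei per animal and accept even a small body as female if it is consistent. Smaller nuclei are worth searching, although that fallback is untested and finding nothing there settles nothing.

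5. For the old slides, I'll count F females and U undetermined and give the range F/90 to (F+U)/90. If no negative can be called male, the top of that range is 100%. I can't discard the undetermined animals, because the males are among them.

6. I'll calculate s, the share of known females that I scored positive blind. If no known male scored positive, F/(90 × s) estimates the female fraction, though it identifies no individual negative. With perhaps twenty control females it will be rough, and useless if s is near zero. I can't borrow a value, since the stage pattern is only described qualitatively, from one stock.

7. For the next collection, I'll request third instars, with their own sexed controls.

Even if the answer comes out near half, only the controls can tell me whether my scoring worked.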